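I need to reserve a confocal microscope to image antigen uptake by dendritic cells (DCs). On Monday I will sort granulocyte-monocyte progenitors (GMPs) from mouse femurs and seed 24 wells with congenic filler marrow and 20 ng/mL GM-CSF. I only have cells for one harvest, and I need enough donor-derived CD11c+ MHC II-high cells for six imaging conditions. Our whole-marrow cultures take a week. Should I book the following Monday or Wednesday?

Book the microscope for the third week, around days 16–21, and replace half the GM-CSF medium every three to four days until then. The one-week schedule mainly captures DCs from monocyte-dendritic cell progenitors. GMP-derived DCs, which are mostly CD32b-positive, peak after the second week, so either proposed date would leave you short. More GM-CSF is unlikely to hurry them. This window is an estimate from one laboratory, so if you can spare wells, count absolute donor DC numbers on days 14, 17 and 21 to refine future bookings.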